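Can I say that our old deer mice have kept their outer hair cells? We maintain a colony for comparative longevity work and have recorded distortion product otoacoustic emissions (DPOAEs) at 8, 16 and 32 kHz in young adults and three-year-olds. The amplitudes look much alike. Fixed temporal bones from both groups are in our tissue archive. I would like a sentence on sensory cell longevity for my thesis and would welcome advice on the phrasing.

Best answer: Emissions arise when working outer hair cells distort the cochlea's response to two tones. Survivors may sustain that signal, possibly helped by more basal cells, so it cannot tell you how many remain. Old laboratory mice that hear well can produce nearly youthful emissions with half to three quarters of the cells missing at the corresponding place. Loss can start apically, making your lower frequencies the least reassuring. That magnitude rests on males of one strain, so check your species directly.

Prepare whole mounts from the archive and label them with phalloidin and a myosin VI antibody. At measured distances from apex to base, including your estimated test places, count outer and inner hair cells separately per 100 micrometers. Add fields where loss is patchy. Percent survival is 100 × old density / mean young density at the same place. If counts are low, check your frequency map and adjacent fields, but don't let good emissions overrule them.

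Until then, write: "Amplitudes were maintained at the tested levels. Cells were not counted, and substantial loss remains possible."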